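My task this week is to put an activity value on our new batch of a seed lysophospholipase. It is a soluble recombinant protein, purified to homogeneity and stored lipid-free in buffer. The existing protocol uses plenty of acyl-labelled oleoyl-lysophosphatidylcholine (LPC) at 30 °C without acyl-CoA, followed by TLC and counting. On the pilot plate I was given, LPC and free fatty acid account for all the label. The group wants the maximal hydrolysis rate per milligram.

Is there any reason to hold back on substrate? There would be if I were asking how microsomes divide their LPC between hydrolysis and transacylation. Membranes bring their own LPC, which dilutes the label, and greatly exceeding that pool can shift the products towards fatty acid. However, this protein is pure and lipid-free, so there is no pool to match or correct for. A maximal rate also calls for saturating substrate. I will follow the existing protocol.

I will run increasing LPC concentrations until the rate levels off, with a no-enzyme blank at each. I will take early samples, keeping conversion below about a tenth, and confirm that product rises in proportion to time and enzyme. The pilot plate shows only one labelled product, so fatty acid is the band I need for the rate.

Blank-corrected fatty acid dpm divided by the stock specific activity, in dpm/nmol, gives nmol hydrolysed. I will divide that by minutes and milligrams of protein, then report the plateau rate with the assay conditions.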